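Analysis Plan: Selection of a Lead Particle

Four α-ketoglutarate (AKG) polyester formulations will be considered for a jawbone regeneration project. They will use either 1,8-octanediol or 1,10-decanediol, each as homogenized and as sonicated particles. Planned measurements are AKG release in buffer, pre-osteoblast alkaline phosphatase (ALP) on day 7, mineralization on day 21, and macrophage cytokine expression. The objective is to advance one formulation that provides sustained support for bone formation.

Both polymers will be prepared identically (equimolar monomers, 120 °C, vacuum, 36 hours) and analyzed separately, because the diol can reverse the response. Slow release will earn no preference, as that could select decanediol particles, which tend to impair differentiation and aggravate inflammation. We expect small octanediol particles to lead, although prior evidence is sparse. Each size will be titrated separately. A formulation will advance only if ALP and mineralization surpass untreated, diol-only and size-matched PLGA controls, without appreciably raising macrophage cytokines in the presence or absence of lipopolysaccharide.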